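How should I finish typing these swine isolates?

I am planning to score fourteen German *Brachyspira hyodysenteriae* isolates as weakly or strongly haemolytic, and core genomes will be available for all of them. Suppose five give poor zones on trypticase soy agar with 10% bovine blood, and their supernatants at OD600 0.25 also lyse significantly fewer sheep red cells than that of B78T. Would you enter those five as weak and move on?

I would first retest them at OD600 0.55. In this species, an isolate can give exactly the two results you describe and then be indistinguishable from B78T at the higher density. Other isolates remain weak. The plate and the early harvest both miss that difference, so their agreement cannot tell you which kind you have.

1. Grow the five with B78T and a known weak comparator. Harvest every strain at OD600 0.25 ± 0.05 and at 0.55 ± 0.05. The second harvest is the important addition, and the reference must be at the same density as the isolates.
2. Put the supernatants on sheep erythrocytes. Include fresh broth for background and 2% Triton-X for complete lysis, and read at 450 nm.
3. Test each isolate against B78T within each density, without pooling the harvests.
4. If you cannot manage all five at once, a reasonable order is to begin with any outside the main core-genome subclade of European weak isolates, plus one member. Catching up does occur outside that group. A member can stay weak throughout, but membership is no guarantee.
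5. If an isolate draws level, assay twofold dilutions of its supernatant next to the same dilutions of B78T. Its output may respond differently to density or growth phase, but a steady intermediate producer could also appear equal if the assay has hit its ceiling. A match that is lost where lysis is partial does not demonstrate equal activity.
6. If you need two categories for a genome comparison, a practical convention is to count a matching isolate as strong with a weak/strong flag, unless dilution removes the match. Retain the early result too, because it remains true for that condition.

Leave the five entries open for now, and write plain "weak" for those still significantly below B78T at 0.55.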